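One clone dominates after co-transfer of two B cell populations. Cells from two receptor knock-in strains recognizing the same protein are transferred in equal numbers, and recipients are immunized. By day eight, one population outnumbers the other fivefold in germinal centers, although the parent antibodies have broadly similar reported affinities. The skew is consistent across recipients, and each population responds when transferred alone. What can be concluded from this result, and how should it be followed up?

One population has a reproducible competitive advantage under these conditions, but the result does not show that affinity is responsible. Responding alone establishes that each is competent, and a fivefold skew requires only two or three extra divisions.

The first suspect is unequal numbers of functional precursors. Knock-in strains often differ in the fraction of cells that bind antigen, as well as in receptor density, maturity and engraftment. Next is a real binding difference, because similar reported affinities can conceal different kinetics or epitope accessibility on the immunogen, and antibodies that match in soluble form may not match as membrane receptors. Third is a strain effect, such as mild anergy or rejection caused by a reporter or background mismatch.

The most informative follow-up is a time course. Transfer dye-labeled, congenically marked cells matched for antigen-binding follicular cells, and keep an aliquot to measure the input ratio. Examine four or five recipients before immunization and on days three, five and eight, with an unimmunized group on day eight. About 100,000 cells of each type helps early recovery, but retain the original dose for the late groups, since precursor frequency affects competition. Meanwhile, titrate labeled monomeric antigen on both populations, gated on equal surface Ig, and measure dissociation after adding excess unlabeled antigen. Compare both Fabs by SPR at 37°C and test cross-blocking, but rely on the cell measurements if the rankings disagree.

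A skew without immunization indicates engraftment, survival or rejection, and calls for adjusting the input, swapping markers or backcrossing. Divergence by day three suggests better antigen capture or early T cell help, so compare surface receptor levels and activation across an antigen titration. Later divergence points to germinal center entry or selection. Count plasmablasts too, because the apparent loser may have preferentially taken the extrafollicular route.

Finally, compare absolute numbers of each population alone and together, using input ratios of 1:5, 1:1 and 5:1. If the fivefold gap also appears in single transfers, it reflects intrinsic expansion. Suppression only in co-transfer demonstrates competition, and relief at a higher antigen dose suggests that antigen is limiting. If the cause remains unclear, introducing both receptors into B cells from one strain separates receptor effects from background.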